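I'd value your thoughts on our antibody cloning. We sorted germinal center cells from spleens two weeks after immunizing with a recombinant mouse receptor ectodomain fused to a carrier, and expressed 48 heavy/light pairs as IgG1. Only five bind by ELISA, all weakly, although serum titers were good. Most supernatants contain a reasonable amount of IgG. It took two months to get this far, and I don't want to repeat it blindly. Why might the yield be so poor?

My best bet is that most clones recognize the carrier, since tolerance limits responses to a mouse protein. Good titers can hide this. Alternatively, day 14 antibodies may be too weak for your ELISA, or coating may distort the ectodomain.

Test serum and all 48 supernatants, normalized for IgG, against carrier, fusion and captured carrier-free ectodomain, and stain receptor-expressing cells. Carrier binding points to immunodominance, while binding only to cells or captured protein implicates coating. Retest purified weak binders at 10 to 50 µg/mL.

Next time, boost with a different carrier, confirm receptor-specific titers, and sort 7 to 10 days later using ectodomain tetramers in two colors, excluding carrier and streptavidin binders. Screen a dozen clones before scaling up. If titers stay low, immunize receptor knockouts or rats.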